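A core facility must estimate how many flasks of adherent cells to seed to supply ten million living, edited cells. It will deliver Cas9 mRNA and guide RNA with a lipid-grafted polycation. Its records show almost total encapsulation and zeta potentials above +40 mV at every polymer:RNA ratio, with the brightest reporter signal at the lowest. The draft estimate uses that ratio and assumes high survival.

Yield equals surviving cells times edited fraction, and both depend on the dose reaching the cells. Balancing buoyant weight, Δρgπd³/6, against drag, 3πηdv, gives settling speed v = Δρgd²/(18η), for excess density Δρ, gravitational acceleration g, diameter d and viscosity η. Tripling diameter thus speeds settling ninefold. Low ratios can aggregate despite full binding and high charge, so their brightness may accompany the worst survival, though settling's role remains inferred. Measure diameters first. Remix aggregated preparations at pH 5.4 with composition unchanged, since shrinkage with restored viability implicates aggregation. Then calculate flasks from a dispersed preparation's measured survival and editing.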